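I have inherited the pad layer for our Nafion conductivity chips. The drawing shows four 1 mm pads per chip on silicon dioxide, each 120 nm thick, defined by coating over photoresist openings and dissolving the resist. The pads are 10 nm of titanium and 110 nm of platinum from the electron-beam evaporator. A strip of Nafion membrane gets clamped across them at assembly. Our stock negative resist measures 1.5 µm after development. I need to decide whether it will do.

That resist is about twelve times the film thickness. I would distrust such a margin if I were lifting off spin-cast Nafion. There, the wet depth is the dry thickness divided by the solids volume fraction, so 120 nm at 0.3% would start as some 40 µm of liquid. Shallow walls could stay covered until a continuous skin had formed, and I would start with 15–20 µm of resist to help each pad dry separately.

These pads, however, come from the evaporator. The metal arrives as vapour and condenses as a solid, so there is no liquid layer to submerge anything. The Nafion is a ready-made membrane added after the resist has gone. Comparing the wall with the final 120 nm is therefore right, and I will use the stock resist in the normal way.

1. I will clean and dry the wafer, then spin and soft-bake the 1.5 µm resist according to its data sheet.
2. I will expose, post-bake and develop it with our usual settings for an undercut, since the overhang keeps metal on the floor apart from metal on top.
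3. I will inspect the openings and give them a brief oxygen plasma clean, because residue weakens adhesion.
4. I will evaporate 10 nm of titanium and then 110 nm of platinum without breaking vacuum. The wafer should face the source squarely and stay cool enough for the resist to hold its shape.
5. I will soak it in the recommended remover with gentle agitation until the unwanted metal floats free, then rinse before any flakes can dry onto the surface.
6. I will measure the pad height, look for raised edges, and confirm that neighbouring pads are electrically isolated.

If the edges turn out ragged, I will examine the undercut and deposition angle first. Nothing here calls for ordering a thicker resist.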